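Dear colleague,

How can a strong response leave a total almost untouched? Seedlings moved onto the herbicide fluridone make more branches on their existing root and fewer on the root grown afterwards. Count along the whole root, and the two changes can cancel.

Or take mice with Fabry disease, which accumulate a lipid. Enzyme treatment lowers its non-hydroxylated forms in kidney, while hydroxylated forms persist for unknown reasons. Summing them makes different treatments look alike. Both totals join parts that behave differently, which brings me to your project.

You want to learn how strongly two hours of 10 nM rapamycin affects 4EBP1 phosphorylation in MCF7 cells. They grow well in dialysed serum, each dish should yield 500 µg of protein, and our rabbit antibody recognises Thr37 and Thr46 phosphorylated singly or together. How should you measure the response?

That antibody would do the summing for you, with the same risk of cancellation. The double form can decline like branching on new root, while the single form rises like branching on old root. Even if it merely persisted, like the kidney lipid, it would blunt the change. A flat Western could make sensitive cells seem resistant.

You cannot divide these forms by position, as you would a root, but they differ by 79.97 Da. Label vehicle cultures light and treated cultures heavy by SILAC, mix equal protein, and digest 100–200 µg with a protease that preserves the epitope and keeps both sites together. Capture with our antibody, and measure each form against its isotope partner by mass spectrometry. Report two fold changes, each corrected for total 4EBP1.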